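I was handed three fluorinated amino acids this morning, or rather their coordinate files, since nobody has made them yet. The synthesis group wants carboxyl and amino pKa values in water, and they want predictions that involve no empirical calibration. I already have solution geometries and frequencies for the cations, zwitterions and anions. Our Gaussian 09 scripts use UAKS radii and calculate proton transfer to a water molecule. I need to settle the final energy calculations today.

Use D-PCM with `ICOMP=4`, and keep the basis moderate. That means I will submit `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)` and supply `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4` as PCM input.

My reflex would be IEF-PCM, but with these radii it can overshoot by a couple of pKa units. My zwitterions and anions will have density outside their cavities. D-PCM with explicit compensation for that charge seems to reduce the upward bias, buying around half a unit to a unit in overall error. D-PCM alone buys nothing, so I will search each log for the compensation, as well as cavitation, dispersion and repulsion. I will also resist extra polarization functions, which tend to raise the predictions.

Water and hydronium get exactly the same treatment so that errors can cancel. After adding thermal corrections, I take pKa = ΔG/1.364 − 1.74, using kcal/mol, 298 K and 1 M throughout.

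Errors of one to two units will remain. The recipe is supported only by one compound family, so I will try both solvent models on known fluorinated analogues before sending numbers.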